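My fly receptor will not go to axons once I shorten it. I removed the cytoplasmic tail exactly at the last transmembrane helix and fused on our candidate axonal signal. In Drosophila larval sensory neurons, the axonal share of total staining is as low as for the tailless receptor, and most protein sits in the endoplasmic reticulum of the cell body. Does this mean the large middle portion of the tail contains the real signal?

You cannot tell yet. Cutting so close may have removed a basic residue that steadies the helix, leaving the receptor trapped before axonal sorting can occur. Look for a lysine or arginine just past the native helix. If you deleted it, make lines restoring it with and without your signal, and compare their axonal fractions with your current lines. Improvement only when both are present suggests that export needs the pair and can occur without the middle portion. Evidence comes from one mammalian receptor, so these lines must establish whether it applies to yours.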